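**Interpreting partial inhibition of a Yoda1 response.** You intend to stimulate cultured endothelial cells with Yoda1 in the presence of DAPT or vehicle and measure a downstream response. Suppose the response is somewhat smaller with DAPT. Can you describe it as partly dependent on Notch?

That comparison is insufficient. In static human cardiac microvascular cultures, DAPT added with 0.5 µM Yoda1 also reduces the calcium response, by about 30% on limited evidence.

Check your own cells by recording Yoda1-evoked calcium with each inhibitor and its vehicle, at your assay's doses and timing. If DAPT leaves calcium intact, this problem is unlikely. If calcium drops, try the ADAM10 inhibitor GI254023X at 5 µM, confirming that it blocks Notch1 cleavage and spares calcium. Credit the pathway if it also reduces your response. Otherwise, report the finding as inconclusive.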